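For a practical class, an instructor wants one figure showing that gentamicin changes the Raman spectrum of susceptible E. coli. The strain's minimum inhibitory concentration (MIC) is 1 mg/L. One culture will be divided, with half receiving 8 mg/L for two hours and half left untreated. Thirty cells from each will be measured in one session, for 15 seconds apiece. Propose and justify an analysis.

Model answer: Day-to-day culture variation might seem a threat, but both samples share a starting culture and session. The real choice is whether one curve can represent many individuals. A mean misleads when contrary responses balance, or when too few members respond to move it. Near the MIC, gentamicin produces opposing Raman shifts among unchanged cells, which is why susceptibility testing there uses control-subtracted single cells, a nonlinear classifier and voting.

This exposure, however, is eight times the MIC. Dose alters the proportions of those groups, and at this level gentamicin leaves a clear mean signal. That is all the figure has to show, so averaging is appropriate.

Background-correct and normalise the spectra over 650–1750 cm⁻¹, and average each group. Plot the treated mean minus the untreated mean with a confidence band, and label the nucleic-acid and protein bands that change.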